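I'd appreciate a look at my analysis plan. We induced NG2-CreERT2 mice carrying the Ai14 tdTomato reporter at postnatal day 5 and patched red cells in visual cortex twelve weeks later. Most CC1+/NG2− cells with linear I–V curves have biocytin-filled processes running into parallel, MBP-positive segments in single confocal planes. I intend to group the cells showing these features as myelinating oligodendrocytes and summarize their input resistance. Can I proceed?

Recordings like yours come from whichever descendants of the labeled precursors are visible in the living slice. That becomes a problem when cells are found by native GCaMP3 fluorescence, which weakens with maturation. The sample then leans toward differentiating cells, which already have linear curves and CC1+/NG2− staining and are easily mistaken for mature ones.

You found your cells by tdTomato, which stays bright in myelinating oligodendrocytes, so that source of bias is absent. Your fills also show the defining feature directly, since their processes are continuous with MBP+ sheaths. Go ahead with your classification.

Put the cells with sheaths in the myelinating group, and list the remaining cells separately. Apply your usual criteria for seal quality and series resistance. For each accepted cell, divide a small voltage step by the steady-state change in current to obtain input resistance, allowing for series resistance. Summarize the values by mouse, or use a model that nests cells within mice. In the methods, give the reporter, the ages and your staging criteria.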